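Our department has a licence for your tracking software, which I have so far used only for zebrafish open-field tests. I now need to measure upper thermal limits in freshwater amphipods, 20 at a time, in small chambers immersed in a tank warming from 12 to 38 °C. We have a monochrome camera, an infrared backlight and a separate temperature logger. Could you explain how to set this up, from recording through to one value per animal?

The approach I'd use is to measure activity as pixel change in each chamber, find each animal's last movement, and look up the temperature at that moment. Position tracking, as used for zebrafish, misses an amphipod moving its limbs on the spot. Menu names vary by version, so look for activity or mobility analysis.

1. Place one animal in each shallow, clear chamber, with mesh sides for water exchange. Add an empty chamber as a noise control and another for the logger probe. Circulate and aerate the water out of view.

2. Put the backlight beneath the chambers and the camera above, ideally with an infrared pass filter. Lock focus, exposure and gain, and record at 15 to 25 frames per second.

3. Synchronise the logger and computer clocks, and log every five seconds or so. Allow 30 minutes at 12 °C, then ramp at 0.25 °C per minute, which takes 104 minutes. Keep that rate for every run.

4. Draw one arena per chamber, just inside the walls. Set the movement threshold slightly above the noise from the empty chamber and motionless animals at the hot end, where bubbles and shimmer are usually worst. A threshold set at constant temperature may count these as movement after the animal stops, inflating its limit.

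5. Export activity per arena in one-second bins. In R or a spreadsheet, find each animal's last bout, starting with a rule of at least three bins above threshold within ten seconds. This ignores both early rests and isolated spikes.

6. Interpolate the logger temperature at that time to get one value per animal, and save it with run, chamber and body length. Check the video wherever an endpoint falls well after activity collapses. Treat animals really still moving at 38 °C as censored.

7. Score one pilot ramp by eye to see whether the software calls endpoints late (false detections) or early (missed twitches). Adjust the settings until they agree, then keep them fixed for all ramps.

Watch for currents rocking immobile animals, which inflates the limit, and add a baffle if needed. Report your endpoint as cessation of movement, since loss of coordinated swimming comes earlier and is better scored manually from the same videos.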